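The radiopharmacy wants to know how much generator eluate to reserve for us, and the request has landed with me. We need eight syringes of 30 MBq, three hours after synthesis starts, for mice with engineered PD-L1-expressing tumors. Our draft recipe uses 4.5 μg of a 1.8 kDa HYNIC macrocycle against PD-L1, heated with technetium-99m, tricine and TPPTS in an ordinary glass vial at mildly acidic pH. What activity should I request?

The syringes total 240 MBq. With a six-hour half-life, about 0.71 of the activity survives three hours, so I need about 340 MBq before losses. Dividing that by labeling yield would assume that everything comes out of the vial. With so little peptide, over 80% can stay on the glass while the liquid gives an excellent chromatogram. My order depends above all on that fraction.

1. I will rehearse with 4.5 and 13.5 μg, each in ordinary and silanized vials, in duplicate, at the real volume and temperature.
2. I will record starting activity, then count the withdrawn liquid and each emptied vial, noting the times, and check the liquid's radiochemical purity.
3. I will calculate recovery as decay-corrected withdrawn activity divided by starting activity.
4. I will calculate the minimum order as 340 MBq / (recovery × purity). Assuming 95% purity, that means about 400 MBq at 90% recovery, but about 1800 MBq at 20%.
5. I will check molar activity in GBq/μmol, which is MBq divided by nmol. Since nmol = 1000 × μg / daltons, my two masses are 2.5 and 7.5 nmol. Tumor uptake in this system is highest around 100–300 GBq/μmol. Stripping out the unlabeled peptide by HPLC costs about half the uptake, so it stays in.

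If the draft recipe recovers around 90%, I will keep it and request about 450 MBq, which allows a margin and gives 180 GBq/μmol at synthesis.

If it recovers badly and 13.5 μg in silanized glass does well, I will switch and request 1110 MBq. That exceeds what the syringes need, but gives 148 GBq/μmol at synthesis and about 105 at injection.

If every condition recovers badly, I will hold the order and work on recovery before scheduling animals.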